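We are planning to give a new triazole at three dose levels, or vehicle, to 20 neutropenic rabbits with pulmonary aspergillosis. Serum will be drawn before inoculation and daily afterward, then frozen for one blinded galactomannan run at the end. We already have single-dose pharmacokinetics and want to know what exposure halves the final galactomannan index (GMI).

The assay detects antigen whatever its source, so a reading is approximately

GMI(t) = g(B(t) + F(t)),

where B is background, F comes from the infection, and g flattens at saturation. Treatment acts on F.

Some uninfected rabbits have persistently large B. Their GMI stays high even when F vanishes, mimicking failure and tending to inflate the exposure target. Subtraction cannot reliably rescue them: near saturation, g(B + F) − g(B) approaches zero for any F.

Before inoculation, however, F = 0, so the reading reveals background alone. That is also when rabbits can still be replaced. Therefore, assay those samples immediately.

Screen during acclimatization, before surgery, using a prespecified cutoff (start from 0.5 and check it against uninfected animals). Replace rabbits that remain positive on a fresh sample. Repeat within a day before inoculation, and read the results before randomizing. Later samples can be batched.

If a fraction p fail, screening n leaves n(1 − p), so expect to screen 20/(1 − p). Evidence on prevalence is thin, so estimate p from your first batch.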